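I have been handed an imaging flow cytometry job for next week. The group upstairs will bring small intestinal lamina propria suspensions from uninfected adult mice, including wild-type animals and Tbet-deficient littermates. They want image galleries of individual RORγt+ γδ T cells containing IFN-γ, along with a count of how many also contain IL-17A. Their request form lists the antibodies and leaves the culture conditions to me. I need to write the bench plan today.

What catches my eye is that the IFN-γ has to come from RORγt+ γδ T cells of the gut. With our usual PMA/ionomycin mix, I would be photographing cells with almost no IFN-γ in them, and the two genotypes could look alike. Anti-CD3 alone would not help.

I might reach for IL-12, but it is poorer than IL-23 at drawing out cells that make both cytokines. Single producers come out about the same, so my total would be low and my galleries skewed. IL-23 probably works because these cells keep its receptor as they acquire Tbet.

I will therefore put the cells in complete medium at 37°C with mouse IL-23 at a final 40 ng/mL for 3 hours, with no transport inhibitor. Next I will add PMA to 50 ng/mL, ionomycin to 750 ng/mL and monensin as GolgiStop to 1 µL/mL, and leave them for 3.5 hours more. I will wash in cold PBS, stain for viability and surface markers, fix, permeabilize, and stain for RORγt, IFN-γ and IL-17A.

Each suspension also needs a monensin-only aliquot and an unprimed aliquot with PMA, ionomycin and monensin. Since IL-23's edge has not been widely tested, I will include one primed with 20 ng/mL IL-12 on the same timetable.

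From focused, single-cell images, I will add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by all live RORγt+ γδ T cells, multiply by 100, and take away the monensin-only percentage. My report will show both subsets and state how they were induced.

The Tbet-deficient cells give me a negative control. If the wild-type cells are blank too, I will check their Tbet and the activity of our IL-23 before interpreting anything. Seeing IL-17A would only tell me that they were activated, since it can appear without priming.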